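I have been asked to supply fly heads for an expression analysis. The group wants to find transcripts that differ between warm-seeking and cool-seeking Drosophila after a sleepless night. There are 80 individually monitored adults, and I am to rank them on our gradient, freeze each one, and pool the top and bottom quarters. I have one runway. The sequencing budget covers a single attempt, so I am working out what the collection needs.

I should read each fly's temperature once, after three minutes alone on the runway. It will have settled, and twenty minutes of tracking would give much the same value. Long trials would take all day, so my warm pool could simply collect late-tested flies, and clock-driven transcripts would masquerade as hits. With two minutes of handling, I can fit 120 ÷ 5 = 24 flies into a fixed two-hour window. That means four afternoons, with recovery time matched. The timing has limited support, so I'll first check it against 10 and 20 minutes.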